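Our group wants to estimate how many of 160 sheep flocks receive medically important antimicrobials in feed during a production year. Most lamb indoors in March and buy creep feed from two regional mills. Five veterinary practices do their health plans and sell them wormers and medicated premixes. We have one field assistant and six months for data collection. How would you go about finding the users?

What catches my eye is that the product has two ways onto the farm. If one is hidden from both your main method and your cross-check, they will agree while leaving out the same cases. Molecular biologists see this when mapping where a regulatory protein sits on DNA. A second map made on the same antibody principle tends to lack the same sites, possibly because nearby machinery blocks detection each time.

In dairy herds, mill invoices and producer interviews behave like those maps. Premixes sold by veterinarians leave no mill record and can go unreported, so matching answers still understate the number of users. I don't know whether shepherds omit them as dairy farmers do, but your supply arrangements are reason to suspect an undercount.

I would therefore send your assistant to all five practices for prescriptions and sales, including anything handwritten or issued earlier and still valid. Collect invoices and interviews too, asking about outbreak treatments stirred into feed or lamb milk. Follow each prescription to its purchase, if any, and count flocks with a purchase or reported use anywhere. Flocks found only in veterinary sales would confirm the suspicion. If a practice withholds its records, report your count as a lower bound, however well invoices and interviews agree.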